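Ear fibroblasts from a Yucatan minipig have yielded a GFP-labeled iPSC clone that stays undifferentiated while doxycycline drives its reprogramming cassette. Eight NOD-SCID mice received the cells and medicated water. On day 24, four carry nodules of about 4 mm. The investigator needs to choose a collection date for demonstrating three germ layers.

Engrafted cells can still depend on their transgenes, so diameter may halve within a week off doxycycline. Since V = πd³/6, halving leaves one eighth of the volume. A 4 mm nodule would retain about 4 mm³, whereas a 10 mm tumor would retain 65 mm³.

Therefore, keep dosing to nearly 10 mm, around week seven, within humane limits. Harvest seven days after stopping, when three-lineage markers can already appear. These timings are weakly established, so check daily and collect early at half the diameter or 5 mm.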